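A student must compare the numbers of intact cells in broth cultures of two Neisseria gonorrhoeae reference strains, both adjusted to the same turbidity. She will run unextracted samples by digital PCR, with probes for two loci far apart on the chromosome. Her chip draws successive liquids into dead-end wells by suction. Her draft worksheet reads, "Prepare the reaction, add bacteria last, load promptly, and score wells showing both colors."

**1. Which instruction most needs changing, and why?**

She should not add bacteria to the reaction tube. Alkaline PCR reagents can rupture gonococci, letting the two loci drift into different wells. Cells are then scored as free DNA. Promptness shortens this contact without removing it.

**2. What should the worksheet say?**

Dilute each culture in fresh Graver-Wade medium for about 0.1 cells per well. Partly fill the wells with suspension alone. Follow with cell-free mix concentrated to finish near 1x, then immediately with oil. Begin cycling with 10 minutes at 95°C. Any cell the reagents rupture is now already confined.

**3. How does she obtain and verify the counts?**

With qA, qB and q0 as the fractions negative for A, B and both, cells per well equals ln[q0/(qA × qB)]. She multiplies by well number and dilution, then divides by the suspension volume in those wells. For each strain, she checks plated dilutions and runs supernatant, which should give similar singles but few doubles. How much rapid premixing would cost is uncertain, so she tests that alongside.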